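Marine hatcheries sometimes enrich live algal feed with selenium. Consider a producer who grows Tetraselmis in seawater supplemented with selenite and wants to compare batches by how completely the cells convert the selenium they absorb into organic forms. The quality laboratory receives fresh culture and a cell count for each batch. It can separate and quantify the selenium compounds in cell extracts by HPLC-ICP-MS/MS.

Most analysts would first collect the algae on a glass-fiber filter and rinse them with isotonic saline. Both choices can make a good batch look poor. Filtration can leave several times more selenite than centrifugation, even when the rinse is improved. Saline, meanwhile, can leave selenite attached to the cells. This external material is extracted with the cell contents and lowers the apparent organic share.

The remedy is repeated centrifugal washing with phosphate, which probably displaces selenite from surface sites. Prepare an ice-cold solution of 25 mM sodium phosphate, 0.6 M NaCl and 2.4 mM NaHCO₃ at pH 7.5. Seawater is an unsuitable base because its calcium and magnesium can precipitate phosphate. For brackish cultures, adjust the NaCl to match the medium's osmolality.

Pellet the algae for 20 minutes at 5,700 × g and 4 °C. Disperse them in the cold solution in a 5 mL tube, centrifuge for 10 minutes at 3,800 × g and 4 °C, and draw off the liquid. Perform this wash three times, always with phosphate, and then plunge the pellet into liquid nitrogen.

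Support for the procedure is limited to a narrow range of organisms and growth conditions, so a feed strain needs its own validation. Divide one pooled batch into portions receiving one, two or three washes, either with or without phosphate. Compare the extracts on a per-cell basis, and check the selenite peak by standard addition. Testing the rinse alone misses whatever stays bound.

Washing is adequate when selenite reaches a plateau and organic selenium is unchanged. A continuing decline calls for testing another wash. Shrinking organic peaks suggest leaking or lost cells, and call for a change in salinity or centrifugal force. The batch report should list the residue as putative, wash-resistant selenite, because retention time does not establish identity and washing does not establish location.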